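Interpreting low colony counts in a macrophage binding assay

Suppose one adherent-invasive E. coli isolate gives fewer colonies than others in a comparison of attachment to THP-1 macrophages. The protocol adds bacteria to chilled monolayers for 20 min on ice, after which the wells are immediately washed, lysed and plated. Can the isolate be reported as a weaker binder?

Divide each isolate's recovered count by its own plated inoculum. Suspensions matched by turbidity can hold different numbers of viable bacteria, and a smaller input would look like weaker attachment.

Low lysate counts need further investigation in survival assays lasting a day or two. There, some adherent-invasive E. coli come out of dying THP-1 cells alive and are lost in the gentamicin, so their departure can pass for clearance. This protocol ends after brief contact on ice. Cold suppresses uptake, and there is no antibiotic incubation during which internalised bacteria could leave and be killed. The bacteria removed by washing are the unbound ones that the assay is meant to exclude.

Run the ordinary binding comparison.

1. Seed equal numbers of macrophages in replicate wells, and include wells without cells to measure sticking to plastic.
2. Grow all isolates under the same conditions, adjust them to the same dose, and plate dilutions of each inoculum.
3. Chill the cells and suspensions, add the bacteria, and hold on ice for 20 min.
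4. Wash every well the same number of times with cold PBS. Confirm under the microscope that the monolayers remain attached.
5. Lyse with 1% Triton, mix thoroughly, and promptly plate serial dilutions.
6. Convert colonies to counts per well. Calculate percentage binding as 100 × recovered count ÷ inoculum count, and check that recovery from bare plastic is small by comparison.
7. Repeat with independently grown cultures.

If the difference remains with matched inputs, intact monolayers and low background, report the isolate as a weaker binder under these conditions.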